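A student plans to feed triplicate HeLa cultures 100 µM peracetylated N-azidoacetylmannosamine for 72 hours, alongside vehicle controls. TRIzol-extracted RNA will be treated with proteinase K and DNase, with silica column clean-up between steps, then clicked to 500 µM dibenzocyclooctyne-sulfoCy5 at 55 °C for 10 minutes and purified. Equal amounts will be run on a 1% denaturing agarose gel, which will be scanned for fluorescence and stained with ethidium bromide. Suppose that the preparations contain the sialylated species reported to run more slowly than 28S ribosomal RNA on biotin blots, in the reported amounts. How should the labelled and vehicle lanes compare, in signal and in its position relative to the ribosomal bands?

It helps to follow the label from the medium to the gel. The sugar enters your cells, loses its acetyl groups and becomes azido sialic acid, which is added to newly made glycans. Over three days the supply may decline, and 100 µM can slow growth somewhat. To erase the signal, though, incorporation would have to nearly stop and the labelled pool turn over. That is unlikely in healthy HeLa cultures, and you are assuming the reported amounts are present.

TRIzol then halts metabolism. The azide and sialic acid linkage should tolerate the brief extraction, enzyme treatments and waits on ice. On the columns, the species remains accompanied by intact RNA, since neither proteinase K nor clean DNase removes that, so I see no particular reason for it to be lost. Ten minutes at 55 °C with 500 µM reagent should label a useful fraction with little damage.

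During that step, the cyclooctyne also meets a large excess of ordinary RNA, which could produce background. However, its main side reaction is with thiols, most protein has been removed, and the sulfonated dye washes out fairly well. Background would have to be both strong and located above 28S to hide your result. On the gel, the molecule carries a charged dye in place of biotin. This may shift it a little, but it was already slow and sialylated, so I would not expect a wholesale change in migration.

You should see a clear, probably broad Cy5 band or smear above 28S in the labelled lanes, with little or nothing there in the vehicle lanes. Ethidium should show similar 28S and 18S bands in both, without a matching band at the Cy5 position. Any residual free dye or faint ribosomal fluorescence should be shared by both. Scan Cy5 before staining. This will demonstrate feeding-dependent labelling, although the position alone establishes neither the molecule's size nor its attachment to RNA.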